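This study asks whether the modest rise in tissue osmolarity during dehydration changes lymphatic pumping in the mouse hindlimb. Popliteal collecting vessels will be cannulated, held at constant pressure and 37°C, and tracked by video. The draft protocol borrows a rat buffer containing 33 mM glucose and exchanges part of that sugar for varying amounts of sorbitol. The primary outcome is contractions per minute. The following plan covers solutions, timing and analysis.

A quick run of the draft could credit osmolarity with slowing caused by the bath's ingredients. In rat diaphragm, sorbitol lowers frequency by roughly a fifth to a half without any osmotic change. Its dose would track osmolarity here, so dividing by baseline would not separate the two. That effect is established only in rat diaphragm, but we cannot assume mouse vessels escape it. We will use mannitol and validate it.

1. **Choose glucose first.** Around 23 mM can nearly halve mouse popliteal frequency. We will compare a candidate level of 15 mM with about 5 mM and retain it only if it is non-suppressive.
2. **Mix from one base.** If 15 mM passes, it becomes our glucose-only solution. The experimental base will have identical salts and 10 mM glucose, with 5 mM mannitol added for the control. For test baths, mannitol in mM is approximately target osmolarity minus measured base osmolarity. We will check each by osmometer and leave NaCl fixed to avoid ionic effects.
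3. **Validate the exchange.** At constant osmolarity, vessels will spend 5 minutes in glucose-only solution and 20 in the mannitol control. The period over which they match vessels kept in glucose-only solution is our window. Rat diaphragm allows about 20 minutes, but ours may differ, and higher mannitol doses are not proven fully inert.
4. **Protect that window.** Equilibration will take place in glucose-only solution, since settling in mannitol could consume all the usable time. A 5-minute mannitol baseline will precede one test bath per vessel, ending within the window.
5. **Analyze every minute.** Frequency will be compared with baseline and time-matched mannitol controls. Peak and late values will be reported separately, because one reading can miss a response that reverses.

Absence of slowing will not count as technical failure. Hyperosmotic responses differ between laboratories for unknown reasons, and mouse popliteal vessels may not slow at all.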